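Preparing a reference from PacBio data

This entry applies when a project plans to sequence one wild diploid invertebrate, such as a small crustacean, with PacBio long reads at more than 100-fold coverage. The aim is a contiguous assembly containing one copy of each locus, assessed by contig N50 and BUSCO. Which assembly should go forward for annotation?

Most people purge once, which rebuilds no contigs. If many allelic contigs persist:

1. Flag them with purge_dups, remove their uniquely aligned reads, and reassemble until none are flagged. In Nanopore tunicate assemblies, early rounds typically gain contiguity.
2. Choose the round best balancing contiguity and low BUSCO duplication without losing completeness, since later isn't always better.
3. Map all reads back, because sequence preservation is unestablished here. Reject rounds with unspanned joins or newly doubled depth.
4. Since the loop is untried against re-purging and joining, annotate your choice only if it beats the re-purged, unjoined draft. Otherwise, annotate that draft.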